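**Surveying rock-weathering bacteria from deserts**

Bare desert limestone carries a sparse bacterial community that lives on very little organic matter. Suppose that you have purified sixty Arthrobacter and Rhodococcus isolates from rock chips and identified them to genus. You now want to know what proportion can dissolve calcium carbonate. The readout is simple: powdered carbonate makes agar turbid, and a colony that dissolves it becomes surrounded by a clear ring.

The most important decision is to include a minimal medium without added sugar. Supplying glucose throughout seems sensible, because bacteria turn it into acids that attack carbonate. In cave Streptomyces, however, glucose favours clearing on dilute nutrient agar but can suppress it on minimal agar, enough to conceal most dissolvers. The cause of the suppression is unknown and the evidence is narrow, so let paired plates show whether your desert genera behave similarly.

1. Prepare the primary medium with, per litre, 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. State the nitrogen source in your report, because growth on ammonium salts can itself acidify a plate.
2. Prepare the same medium with 5 g/l glucose to catch isolates that require sugar.
3. If there is room, add 1:100 nutrient agar with 2.5 g/l CaCO₃, both with and without 2 g/l glucose. The sugar-free version is the first to sacrifice, as ammonia released from amino acids probably prevents clearing there.
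4. Spot each isolate on every medium. Incubate for four weeks at 28°C with uninoculated controls, then score growth and clearing separately.
5. Calculate the proportion positive on each medium and on at least one. The latter is a lower bound.
6. For each base, count the isolates clearing only without glucose and those clearing only with it. An excess of the first kind points to suppression, and an excess of the second to promotion.

Accept no negative until the isolate has been tried on sugar-free minimal agar. Vigorous growth and agreeing replicates on glucose do not excuse this step, and removing sugar should come before increasing it. Nor can a pH indicator test stand in, since strains that acidify glucose medium often leave carbonate agar cloudy. List the remaining negatives as showing no detectable dissolution on the named media. Positives demonstrate a capacity in culture, which does not establish weathering in the desert.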